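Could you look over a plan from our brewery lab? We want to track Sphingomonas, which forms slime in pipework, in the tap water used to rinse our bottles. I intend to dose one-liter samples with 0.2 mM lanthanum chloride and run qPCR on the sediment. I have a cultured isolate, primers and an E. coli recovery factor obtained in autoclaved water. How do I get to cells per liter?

Change the recipe first, because lanthanum alone can leave bacteria unconcentrated in rinse water that has never been autoclaved. Stir in sodium bicarbonate at 1.68 g per liter (20 mM), and only then add the lanthanum. Bringing the pH to a value between 7 and 9 is no substitute. Mix for 20 minutes, wait an hour, decant nine tenths and resuspend the sediment in the liquid left.

Set aside the E. coli factor too. Even with bicarbonate, some species are captured almost completely while others mostly stay suspended, and I cannot predict yours.

Spike your isolate into fresh rinse water at 10⁶-10⁷ CFU per liter, and run replicates with 0, 10 and 20 mM bicarbonate. Assay both layers and calculate capture as bottom-layer copies divided by copies in both, accounting for their volumes. Aim above 60%, since 10% is what volume alone gives you. For cells per liter, correct by overall recovery, measured against the same spike extracted directly. Should capture remain low, filter or centrifuge your samples instead.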